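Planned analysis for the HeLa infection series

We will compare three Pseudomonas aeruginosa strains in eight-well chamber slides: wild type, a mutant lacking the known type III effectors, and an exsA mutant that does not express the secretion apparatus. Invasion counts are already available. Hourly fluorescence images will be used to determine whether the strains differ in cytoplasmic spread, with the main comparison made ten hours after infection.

Labels will be assigned by secretion competence. Wild type and the effectorless strain will express GFP from a type III secretion promoter, without inducer. Only the exsA strain, which cannot activate this promoter, will receive pBAD-GFP and arabinose. Inducing all three could dampen secretion and spread in the competent strains, pushing them toward the exsA strain's vacuolar pattern and understating the differences. We will compare location in living cells and disregard brightness. Because the reporter overlooks bacteria whose secretion genes stay off, its vacuolar counts will be reported as underestimates.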